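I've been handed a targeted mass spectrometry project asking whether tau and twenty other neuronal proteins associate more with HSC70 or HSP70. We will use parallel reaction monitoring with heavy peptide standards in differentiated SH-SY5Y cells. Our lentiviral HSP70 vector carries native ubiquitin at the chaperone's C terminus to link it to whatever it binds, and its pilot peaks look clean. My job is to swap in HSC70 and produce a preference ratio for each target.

A quick swap could make every target appear to prefer HSP70, even those that HSC70 binds well. With wild-type ubiquitin attached, HSC70 can lose virtually its whole catch, so the good HSP70 pilot offers me no reassurance. The suspected route is chain formation on lysine 48 followed by proteasomal destruction. That would happen before lysis, where heavy standards cannot correct for it.

I therefore need K48R ubiquitin in the new vector and in the existing HSP70 vector. Changing only one would confound chaperone identity with ubiquitin variant. I also need matching versions without the terminal glycine pair (ΔGG), plus ubiquitin alone.

I'll check conjugation by blot, purify under denaturing conditions, and add HOP, HIP and HSP90 peptides to the panel as positive controls. For each target, I'll divide the mean bait-normalized active signal by the corresponding ΔGG mean before comparing chaperones.

The evidence comes from a single cell line, so the loss may differ in ours. Blotting both variants with and without brief proteasome inhibition is a sensible, though unvalidated, check.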